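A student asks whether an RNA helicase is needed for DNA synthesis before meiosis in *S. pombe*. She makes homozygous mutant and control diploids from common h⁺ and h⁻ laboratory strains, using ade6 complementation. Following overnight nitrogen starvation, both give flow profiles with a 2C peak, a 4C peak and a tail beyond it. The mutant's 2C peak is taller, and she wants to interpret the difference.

**1. How do these profiles arise?**

They combine meiotic cells, cells that have mated, and cells expressing only one mating type, probably because mat1 keeps switching.

**2. Why is the taller peak inconclusive?**

Meiosis needs both types, so cells expressing one should remain at 2C even with a working helicase. Mating distorts the remaining peaks.

**3. What should she do?**

She should remake both diploids from nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 haploids, link a different antibiotic marker to each allele, and select with both drugs. Reporters for map3 and mam1 can confirm coexpression.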